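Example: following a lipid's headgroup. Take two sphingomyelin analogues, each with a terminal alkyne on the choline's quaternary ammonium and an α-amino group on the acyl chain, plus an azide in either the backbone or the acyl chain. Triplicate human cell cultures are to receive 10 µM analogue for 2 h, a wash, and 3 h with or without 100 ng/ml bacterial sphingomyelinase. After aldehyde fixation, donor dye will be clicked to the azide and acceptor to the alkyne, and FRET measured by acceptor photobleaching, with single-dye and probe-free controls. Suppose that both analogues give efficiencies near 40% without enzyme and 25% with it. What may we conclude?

Let's draw the cut first. Sphingomyelinase releases phosphocholine carrying the alkyne and leaves ceramide carrying the azide and amine. Aldehyde anchors the lipid through that amine, while the freed headgroup, whose quaternary nitrogen cannot react, washes away. Cleavage therefore leaves us donors without acceptors, lowering FRET.

Could our added groups stop the enzyme accepting the analogues? They might slow it, but a complete block should leave efficiency near 40%. To reach 25% without cleaving probe, hydrolysis of native sphingomyelin would have to greatly alter dye spacing. That would hardly separate dyes on the same molecule, so it is a much less likely explanation.

Could processing create the drop? Fixative can add fluorescence, copper can damage dyes, and bleaching can affect the donor or photoconvert the acceptor. However, both arms receive the same treatment, and our probe-free and single-dye controls expose the background and bleaching effects. A 15-point enzyme-specific artefact is unlikely.

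We should also allow for transfer between neighbouring lipids, which may be appreciable in a loaded membrane. Removing headgroups reduces that too, so it preserves the direction of the result while making efficiency nonlinear in the intact fraction.

We may conclude that bacterial sphingomyelinase removes the headgroup from a portion of both analogues, and that FRET detects this with either azide position. The remaining signal plausibly includes internalised probe beyond the enzyme's reach. The relative fall is about 38%, but we would need calibration to turn that into a percentage cleaved.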